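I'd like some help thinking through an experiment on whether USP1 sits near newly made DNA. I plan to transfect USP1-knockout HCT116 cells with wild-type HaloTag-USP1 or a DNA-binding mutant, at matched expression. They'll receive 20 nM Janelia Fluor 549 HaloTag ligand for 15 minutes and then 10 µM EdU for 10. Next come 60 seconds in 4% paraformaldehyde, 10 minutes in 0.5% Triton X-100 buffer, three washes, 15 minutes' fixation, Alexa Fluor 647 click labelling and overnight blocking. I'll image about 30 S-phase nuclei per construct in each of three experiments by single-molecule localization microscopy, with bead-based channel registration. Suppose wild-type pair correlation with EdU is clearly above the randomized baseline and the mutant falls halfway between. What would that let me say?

Let's imagine that expression matched and the beads aligned, yet our conclusion was wrong. The step those checks cannot see is the extraction. Sixty seconds of paraformaldehyde fixes only lightly, so Triton removes much of the free and loosely bound USP1 before the main fixation. Could that manufacture the difference? Pair correlation is normalized for density, so simply losing more mutant molecules adds noise without halving the signal. We would need preferential loss of mutant near EdU, which would itself suggest weaker attachment there. Extraction could also narrow the gap by leaving only the best-anchored mutant molecules. It therefore affects the size of the difference much more plausibly than its direction.

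Next we can work backwards from the baseline. Both labels may avoid nucleoli and favour chromatin, giving some correlation against a uniformly randomized nucleus. That should mainly produce a broad, shallow excess. To explain a clear peak over tens of nanometres, general chromatin binding would have to follow the sparse EdU foci closely. That is a less likely explanation for a strong wild-type peak, although it could contribute to the mutant's remainder. We can inspect the curve's width and exclude nucleoli in the same images.

Finally, could the chemistry create false neighbours? The Halo ligand is attached covalently before extraction, and any dye damage from the copper click reaction should affect both constructs alike. It would cost us localizations without moving them towards EdU.

So we could say that extraction-resistant, tagged USP1 is enriched near newly made DNA, and that the DNA-binding mutation reduces this association, supporting a contribution from DNA binding to recruitment or retention. Halfway does not mean that half as many molecules are bound in living cells. Also, ten minutes of EdU labels roughly 10 to 20 kilobases per fork, so our claim is proximity to nascent DNA, without establishing direct contact with the fork.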